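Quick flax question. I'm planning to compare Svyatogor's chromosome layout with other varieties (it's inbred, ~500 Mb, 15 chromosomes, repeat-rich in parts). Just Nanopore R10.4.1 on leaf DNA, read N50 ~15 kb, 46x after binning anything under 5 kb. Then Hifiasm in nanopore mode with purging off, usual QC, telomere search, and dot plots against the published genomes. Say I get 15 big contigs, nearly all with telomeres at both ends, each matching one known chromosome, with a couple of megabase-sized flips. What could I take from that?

The handling mostly affects how far your reads reach. Grinding and pipetting shear DNA, leaf polysaccharides and phenolics can block pores, and the size cutoff discards short fragments, but none of these reorders a chromosome. Ligation can fuse unrelated molecules, but those chimeras are scattered one-offs that 46x coverage outvotes. Leaving purging off suits an inbred and protects real duplications.

The more serious possibility is a wrong join across repeats longer than your reads. Wholesale misjoining is very unlikely when 15 contigs each match one chromosome and nearly all run from telomere to telomere. A local flip between long inverted repeats would preserve both features, though, and the published assemblies, especially older scaffolded ones, can have orientation errors of their own.

You could conclude that you have an essentially chromosome-complete assembly and that Svyatogor shares the known flax layout, with no large translocations or fusions. The flips are credible candidate inversions. Before calling them varietal differences, check that reads span both breakpoints into unique sequence, that the reference has no scaffold gaps there, and ideally that the other variety's reads support its orientation. Any breakpoint in a repeat too long to span needs Hi-C or longer reads.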